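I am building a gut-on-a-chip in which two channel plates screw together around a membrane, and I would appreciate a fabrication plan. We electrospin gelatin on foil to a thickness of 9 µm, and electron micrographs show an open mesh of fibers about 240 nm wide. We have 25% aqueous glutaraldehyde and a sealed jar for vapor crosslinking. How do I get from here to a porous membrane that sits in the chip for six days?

Respin your gelatin on a thick, disposable mat of polyvinylpyrrolidone (PVP) fibers. The jar will be humid enough to fuse bare gelatin. PVP collapses into a film there, apparently taking up moisture while the gelatin keeps its shape and diameter.

1. Spin about 175 µm of PVP (1.3 MDa, 10% w/v in ethanol) at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity.
2. Spin your gelatin directly on top, and store the stack in a desiccator.
3. In a fume hood, seal both layers over 25% glutaraldehyde for 90 minutes at room temperature.
4. Screw the plates around the dry stack, with gelatin facing the cell channel. Keep it flat, because the backing is brittle.
5. Immerse the chip and fill both channels to dissolve the PVP. Quench in 2 M glycine for four hours, wash twice in buffered saline, and equilibrate in medium.

Ethanol also removes the backing, so assemble before disinfecting. The size of the benefit is uncertain, so include unbacked gelatin and compare fiber widths before and after crosslinking.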